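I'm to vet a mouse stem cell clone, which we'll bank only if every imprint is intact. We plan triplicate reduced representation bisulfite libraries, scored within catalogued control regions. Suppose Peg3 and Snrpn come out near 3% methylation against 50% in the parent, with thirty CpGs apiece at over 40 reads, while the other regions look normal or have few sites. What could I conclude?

Sampling noise is the obvious worry, but that depth across three libraries disposes of it.

Less obviously, preset limits are choosing my evidence, and they tend to exclude real but atypical cases. A minimum-current rule would probably reject valid recordings from very small cells in much this way. Here, intervals that split or truncate an imprinted region could conceal further losses in their gaps and flanks.

Yet finding those could only lengthen the list of defects, and one defect disqualifies the clone. Nothing outside the intervals would restore the methylation missing inside these two. I'd keep the standard scoring, report loss at two loci at least, and decline to bank it.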